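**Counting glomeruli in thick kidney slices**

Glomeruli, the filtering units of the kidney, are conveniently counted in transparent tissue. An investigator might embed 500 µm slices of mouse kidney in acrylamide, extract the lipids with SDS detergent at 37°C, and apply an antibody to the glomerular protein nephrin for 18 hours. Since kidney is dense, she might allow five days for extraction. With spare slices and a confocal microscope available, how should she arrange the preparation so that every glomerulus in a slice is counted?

Longer clearing can give shallower antibody staining. In 500 µm acrylamide-embedded mouse cortex, 18-hour stains for neurons (NeuN) and vessels (Glut1) penetrate less after three days in SDS at 37°C than after two. Laboratories disagree on this effect, and kidney needs its own test. If it behaves similarly, five days could leave central glomeruli uncounted.

The investigator should clear matched slices for one, two, three and five days, wash equally, and stain for 18 hours. Using identical settings through the full thickness, she compares background-subtracted brightness and the depth where signal falls to half maximum, since weak binding can distort depth alone. She keeps five days if it is no worse. Otherwise, she takes the best shorter time that allows central imaging.

A student asks, "Can she count on shorter clearing, and what if the slices stay cloudy?"

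She can rely on it only as far as her comparison supports it. If transparency needs five days, longer staining is the first thing to try, though success is not assured. She should adopt it if a spare labels well centrally, and otherwise cut thinner slices.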